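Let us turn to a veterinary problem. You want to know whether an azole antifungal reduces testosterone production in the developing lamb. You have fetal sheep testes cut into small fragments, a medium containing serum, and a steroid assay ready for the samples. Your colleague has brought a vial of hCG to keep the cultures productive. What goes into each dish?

The testosterone you collect reflects both how hard the cells are driven and how much synthesis is blocked. Turn up the drive with hCG, and you may hide a partial block. So compare drug and vehicle without it, and give hCG its own dish to show that the tissue responds. Pool each fragment's medium across changes, then calculate 100 × (1 − drug/vehicle mean) within each fetus.

This reasoning comes from human explants, where the evidence is sparse and inconsistent. For sheep, first verify that basal testosterone is measurable, and try the comparison with and without hCG.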